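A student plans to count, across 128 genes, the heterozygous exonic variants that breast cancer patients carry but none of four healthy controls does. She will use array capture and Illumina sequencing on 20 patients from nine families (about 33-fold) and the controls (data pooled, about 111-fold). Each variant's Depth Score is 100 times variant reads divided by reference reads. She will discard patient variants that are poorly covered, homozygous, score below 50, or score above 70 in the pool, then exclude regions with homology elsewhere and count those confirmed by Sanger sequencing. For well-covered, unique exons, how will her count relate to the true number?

At first sight, her count should be close to the true number. A heterozygote gives roughly equal variant and reference reads, scoring about 100. The patient cutoff of 50 corresponds to one third of reads, so at 33-fold coverage it loses only a few percent of real heterozygotes, while Sanger sequencing removes false calls.

The question is whether the cutoff of 70 removes everything that a control carries. That would be reasonable for one person's reads, but the pool contains eight copies of each autosomal site. Assuming equal contributions, one heterozygous control supplies one variant copy against seven reference copies, scoring about 14. Two variant copies score about 33, three score 60, and four score 100. A score above 70 requires more than 41% of the pooled reads, so a variant is usually subtracted only when at least four of the eight chromosomes carry it.

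Variants present in one, two or usually three heterozygous controls will therefore be counted as absent from controls. This is a large class, because most of anyone's heterozygous variants are common polymorphisms. An allele with a population frequency of 20%, for example, is truly absent from all four controls about 17% of the time, but is present in one to three copies about 78% of the time. Sanger sequencing of the patients will confirm these variants, since the patients really do carry them.

She should genotype each control separately or, failing that, treat even a few reliable variant reads in the pool as evidence of a carrier. A single heterozygote should contribute roughly 14 of the 111 reads.

With her present filters, the wrongly retained variants will far outnumber the few real ones lost, and her count will substantially overestimate the true number.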